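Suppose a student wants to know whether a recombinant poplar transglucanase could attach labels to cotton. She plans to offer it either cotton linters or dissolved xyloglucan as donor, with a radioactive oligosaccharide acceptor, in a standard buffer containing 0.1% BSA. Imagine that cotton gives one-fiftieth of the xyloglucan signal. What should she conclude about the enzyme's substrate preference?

Most people would take the quotient at face value and call the enzyme a xyloglucan specialist.

**1. Why is that premature?**

A transglucanase can show much less activity on insoluble cellulose in 0.1% bovine serum albumin than at percent levels, while its soluble activity barely moves. Her ratio could therefore partly describe the buffer. Whether the poplar enzyme behaves this way on cotton needs testing.

**2. Which experiment would tell her?**

She should assay one enzyme batch on both donors at 0.1% and 3% (w/v) BSA, in triplicate, using the same cotton throughout. After subtracting heat-inactivated blanks, she divides cotton activity by xyloglucan activity at each concentration.

**3. How should she act on the outcome?**

If only cotton activity rises, she titrates BSA and tries the lowest nearly maximal level on both donors. If both activities rise, she titrates both and sees whether the ratio shifts. If cotton activity does not rise, she keeps 0.1% and investigates how accessible the fibres are. She then judges the enzyme from the ratio at her chosen concentration, quoting that concentration beside it.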